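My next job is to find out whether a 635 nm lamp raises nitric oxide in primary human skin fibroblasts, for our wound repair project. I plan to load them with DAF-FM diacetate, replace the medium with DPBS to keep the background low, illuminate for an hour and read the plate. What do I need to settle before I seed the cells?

In hTERT-RPE cells, fuel decides which way red light moves this dye's signal: up with pyruvate, nowhere without substrate, down with succinate. The baseline is also several times lower without pyruvate. I don't know whether fibroblasts behave likewise, but a flat result in plain DPBS could mislead me. I'll put plain DPBS beside DPBS with 8 mM sodium pyruvate on one plate, each with lit and foil-covered wells, and compare raw readings immediately and an hour later. Pyruvate will be my starting choice, and I'll keep it if it alone gives a clear rise.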